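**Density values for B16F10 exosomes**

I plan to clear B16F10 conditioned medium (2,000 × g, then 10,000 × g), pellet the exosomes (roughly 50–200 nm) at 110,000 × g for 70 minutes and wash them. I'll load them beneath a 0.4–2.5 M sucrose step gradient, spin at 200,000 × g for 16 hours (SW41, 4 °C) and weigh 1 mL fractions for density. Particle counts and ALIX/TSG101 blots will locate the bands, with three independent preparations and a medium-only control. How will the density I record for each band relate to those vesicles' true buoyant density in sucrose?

Weighing tells us the density of the sucrose where a vesicle ended up. That equals its buoyant density only if it has finished floating, so let's check whether 16 hours is enough.

Speed scales with diameter squared times the density difference, divided by viscosity. We start in about 2.5 M sucrose, which at 4 °C is several hundred times as viscous as water. Taking a vesicle density of 1.15 g/mL, we get rough starting speeds of 6 mm per hour at 200 nm, 1.5 at 100 nm and 0.4 at 50 nm. They accelerate in thinner sucrose, but have several centimetres to cover. Large vesicles should arrive, while the smallest may spend most of the run escaping the bottom layers.

We should also consider osmotic water loss, which shrinks vesicles and makes them denser. That is partly built into what buoyant density in sucrose means, but it slows the climb further. Our replicates will reproduce the lag, and the medium-only control won't reveal it.

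So we should expect about the right density for larger vesicles and an overestimate for small ones. Those could appear at roughly 1.22–1.30 g/mL even if they belong near 1.15, forming an ALIX/TSG101-positive tail or second band that looks like a denser subtype. We should treat the 16-hour values as upper bounds, size the particles in each band, and compare a 60–72 hour spin and a top-loaded gradient. We can call a value a buoyant density once the band stops moving and both loading directions agree.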